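Dark neurons look like a failed injection, but they may have received their labelling vectors perfectly well. In one two-part system, an amount of trigger that lights up cells in the hippocampus leaves the cerebellum's Purkinje cells unlit, probably because they take more to get started.

Dead worm embryos can deceive as well. A mutation that partly corrects a heat-sensitive defect may save almost none at the standard test temperature, yet plainly help when the incubator is slightly cooler. Both tests have a hurdle, and falling just short resembles doing nothing.

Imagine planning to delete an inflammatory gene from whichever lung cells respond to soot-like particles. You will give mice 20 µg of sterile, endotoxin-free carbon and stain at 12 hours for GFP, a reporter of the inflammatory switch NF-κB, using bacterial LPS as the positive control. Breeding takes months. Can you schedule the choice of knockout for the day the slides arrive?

Here the hurdle is visible staining. LPS clears it, like the hippocampal neurons, but carbon can leave every cell blank in an inflamed lung, probably because the stain is too insensitive. You could reject the very cells you need.

Adjusting the challenge helps with neurons and worms, but here it would alter your question. Schedule the choice after qPCR, which measures gene transcripts directly. Purify macrophages and type II epithelial cells from at least four independent preparations per group, and compare Cxcl1, Cxcl5 and Nfkbia with vehicle controls. Breed for the population in which several targets reliably rise, even if it never stains.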